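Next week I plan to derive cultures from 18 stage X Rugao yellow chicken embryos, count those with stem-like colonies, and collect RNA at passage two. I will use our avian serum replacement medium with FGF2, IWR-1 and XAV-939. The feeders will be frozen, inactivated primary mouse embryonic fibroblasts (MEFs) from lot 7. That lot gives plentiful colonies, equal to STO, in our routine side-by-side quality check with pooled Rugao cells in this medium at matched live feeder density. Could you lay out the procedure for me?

Use lot 7 and carry on as planned. The concern with primary MEFs in this work is that most chicken blastoderm cells differentiate on them. Typically only about one embryo in ten gives stem-like colonies, compared with most or all on STO, and a second WNT inhibitor does not rescue them. That makes an unchecked batch a poor place for valuable embryos.

Your lot, however, already matches working STO with the same breed, medium and live feeder density. That is the evidence needed to call a batch adequate for derivation, and your decision does not depend on explaining why other MEF cultures do badly.

1. The day before dissection, coat a 24-well plate with 0.1% gelatin. Thaw lot 7 and plate it at the live density used in your quality check. The cells are already inactivated, so they need no further treatment.
2. The next morning, confirm that the feeders have attached evenly.
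3. Make up the same medium that you use for the check. The working recipe is avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. Do not increase FGF2 to 10 or 20 ng/mL, since that makes the cells passage less well.
4. Confirm each embryo's stage, isolate the area pellucida, and rinse off the yolk. Dissociate it and seed it into its own labeled well.
5. Score stem-like colonies after two to three days, recording the outcome for every embryo.
6. Passage the positive wells onto fresh feeders, keeping the embryos separate, and check morphology and pluripotency markers as you normally would.
7. Collect RNA at passage two, including a feeder-only sample to control for signal from mouse cells. This is well ahead of the slowing and differentiation expected after about six passages in this medium.

Reserve enough vials of lot 7 for the derivation and both passages, and seed all 18 embryos on it next week.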